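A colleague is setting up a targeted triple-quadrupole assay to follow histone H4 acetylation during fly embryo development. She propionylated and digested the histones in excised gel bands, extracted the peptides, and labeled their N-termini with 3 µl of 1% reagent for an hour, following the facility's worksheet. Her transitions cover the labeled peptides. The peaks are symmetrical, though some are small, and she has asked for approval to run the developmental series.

The preparation should change before approval. Those phenyl isocyanate (PIC) conditions belong to in-solution digests and leave an appreciable portion of gel-extracted peptides unreacted. The loss occurs in the tube, so a targeted instrument suffers it too. Because her transitions monitor only labeled species, tidy peaks say nothing about how much signal went elsewhere.

She should raise the stock to 5% (v/v) PIC in acetonitrile, mixed just before use in a fume hood. Each 10 µl of peptides, extracted without formic acid and buffered to pH 8.5, should receive 3 µl and spend 90 minutes at 37 °C. Keeping the 1% stock and merely extending the hour cannot be presumed sufficient.

As the benefit has not been widely established, she should assess it on spare embryo bands. She can add transitions for the unlabeled versions of several abundant peptides and compute labeled area over summed labeled and unlabeled area under each recipe. The two species respond differently, so this ratio ranks the recipes without giving absolute efficiency.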